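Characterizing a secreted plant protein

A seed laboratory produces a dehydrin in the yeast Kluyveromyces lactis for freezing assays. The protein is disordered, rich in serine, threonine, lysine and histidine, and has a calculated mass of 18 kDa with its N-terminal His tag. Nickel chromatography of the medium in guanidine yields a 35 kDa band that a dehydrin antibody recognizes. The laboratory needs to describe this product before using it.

Such bands can arise when yeast proteases shorten an exposed chain while O-linked mannose slows it on the gel. The sugars can outweigh the loss, so even a fragment runs above the intact protein's calculated mass. Nickel capture in guanidine does not prove that the tag remains, because tagless pieces can copurify, probably through native histidine clusters. Compare anti-His and anti-dehydrin blots, find the band's start by Edman degradation, and check its other end using a C-terminally tagged construct. Until both ends are supported, report a possibly truncated, antibody-reactive 35 kDa species.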